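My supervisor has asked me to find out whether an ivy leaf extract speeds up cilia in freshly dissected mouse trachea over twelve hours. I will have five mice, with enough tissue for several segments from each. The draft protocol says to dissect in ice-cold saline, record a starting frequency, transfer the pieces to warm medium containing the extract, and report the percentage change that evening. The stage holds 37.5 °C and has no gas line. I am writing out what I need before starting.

A quick before-and-after result could credit the extract with a rise that happens anyway. Untreated trachea supplied with glucose speeds up by roughly a third over a long session. Serum-supplemented medium also allows a rise, and withholding glucose just makes beating slow. I therefore need a vehicle segment from each mouse at each time, and my effect will be treated frequency minus that matched control.

The bath can be simple. For one liter I will weigh 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose. Beating persists without added calcium, magnesium or buffer. I will use this warm from dissection onward, since cold plain saline immediately silences a large share of the cells.

Support for the recipe is limited, so I will first run twelve hours beside L-15 with 10% fetal bovine serum. I will check frequency, beating cell counts, bead flow and pH, because surviving cells can keep a normal rhythm after transport fails. If the extract shifts pH or might act through calcium entry, I will add buffer or calcium to both arms.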